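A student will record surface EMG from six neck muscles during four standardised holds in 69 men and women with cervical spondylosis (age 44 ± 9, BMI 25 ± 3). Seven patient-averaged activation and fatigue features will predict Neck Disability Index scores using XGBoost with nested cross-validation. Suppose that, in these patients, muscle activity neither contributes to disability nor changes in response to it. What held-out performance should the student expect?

Let's start with what the electrodes see: muscle potentials filtered through fat and skin. Thicker tissue lowers amplitude and removes higher frequencies, while age and sex influence strength and fatigability. Our seven features therefore carry some information about the person, even when muscle activity has no causal connection with disability. If age, sex or body mass also affects disability scores, we have an indirect route to prediction. Nested cross-validation would not remove it, because the same association would exist in the held-out patients.

How much could that route deliver? We need both links to be strong. As a rough estimate, these characteristics might explain 5 to 15% of the variation in a self-reported score that depends heavily on pain, sleep and mood, particularly in a group with this moderate spread of age and BMI. If our noisy, averaged features recover a quarter to a third of that, we get an R² of roughly 0.01 to 0.05, even with the relationship learned perfectly. To reach something like 0.3, we would need demographics to explain far more disability and the EMG to capture them very faithfully.

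Now we give XGBoost only about 55 patients per training set, assuming five outer folds. The error from fitting trees to so few people will probably cost as much as that faint signal offers. A well-tuned model will shrink toward predicting the training mean, and a looser one will fit noise and do worse.

We should therefore expect essentially no useful prediction: a held-out R² around zero or somewhat negative, with root mean squared error near or slightly above the standard deviation of the disability scores. A small positive value could arise through chance or demographics, and comparison with a model using only age, sex and BMI would help interpret it, but strong performance would be surprising.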